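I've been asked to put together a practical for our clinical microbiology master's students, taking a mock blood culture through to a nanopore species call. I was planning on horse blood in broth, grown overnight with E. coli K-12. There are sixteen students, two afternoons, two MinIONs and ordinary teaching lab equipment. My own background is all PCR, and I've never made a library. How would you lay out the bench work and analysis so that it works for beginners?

I'd run eight pairs, extracting on the first afternoon and sequencing on the second, with four pairs per MinION. Use the Rapid Barcoding Kit (SQK-RBK114.24) and R10.4.1 flow cells, since the prep is little harder than setting up a PCR. Rehearse it once, keeping spare DNA and the reads as backups.

Grow K-12 overnight at 37 °C in LB with 10% defibrinated horse blood. Avoid commercial bottles, whose anticoagulant, SPS, can follow DNA through extraction and ruin runs. Label the cultures as unknowns, and include a plain K-12 pellet and an extraction blank.

On day one, students Gram stain, then extract 1.5 mL with an inhibitor-removal kit such as QIAamp BiOstic Bacteremia, which needs a vortex adapter for bead beating. There's no need to remove blood cells first, as overnight growth should give plenty of bacterial reads, which your rehearsal will confirm. If you only have DNeasy, pellet 1 mL at 10,000 g for two minutes, wash twice in PBS and include RNase. Aim for at least 20 ng/µL by Qubit, with 260/280 at least 1.8 and 260/230 at least 2.2. Clean any that miss those ratios with 1.8x AMPure, or swap in your spare DNA, since one dirty extract can spoil a pool. Incubations are a good time to practise loading on a spent flow cell.

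On day two, each pair mixes 200 ng in 10 µL with 1.5 µL of barcode, then incubates for two minutes at 30 °C and two at 80 °C. Each group pools, bead cleans and adds adapter following the current protocol. Allow 90 minutes, and supervise priming closely, because air destroys pores. Check the flow cells that morning, expecting at least 800 pores.

Sequence with fast live basecalling for 30 minutes, as a few thousand reads per barcode is plenty. Run EPI2ME's wf-metagenomics with Kraken2, downloading the database beforehand, or have students BLAST ten reads each if the laptops are slow. Horse reads, stray Shigella calls and anything in the blank make good discussion. Afterwards, wash and store the flow cells for reuse.

If your rehearsal yields are poor, the 16S barcoding kit needs far less DNA, but it adds a PCR and cannot reliably separate E. coli from Shigella.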